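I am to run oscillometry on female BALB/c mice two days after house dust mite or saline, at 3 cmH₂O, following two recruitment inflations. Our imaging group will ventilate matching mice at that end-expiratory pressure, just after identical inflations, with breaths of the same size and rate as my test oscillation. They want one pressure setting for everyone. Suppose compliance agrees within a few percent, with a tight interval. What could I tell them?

I would be declaring two groups alike after probing a small part of their range. That goes wrong when a difference lies outside the conditions tested and the conclusion reaches out to cover it. Mite-exposed lungs can look only 3% less compliant by oscillometry, yet be about 35% less compliant over the full range after degassing, probably because degassing equalizes the starting air volume.

My mice may well have that deficit. But the imaging group will use my starting pressure, my inflations and my breaths, so the compliance that governs their delivered volume is the one I am measuring. No full-range value could change the answer.

I'll run oscillometry as planned. Given that result, I would report that one pressure setting should deliver nearly equal breaths to both groups under these conditions.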